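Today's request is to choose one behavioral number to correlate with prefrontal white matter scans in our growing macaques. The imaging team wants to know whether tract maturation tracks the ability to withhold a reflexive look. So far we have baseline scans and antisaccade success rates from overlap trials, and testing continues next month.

Any correlation with success rate would be ambiguous, since capture, lapses and response timing all feed it. First I need fixation offset to release the saccade, often 100–200 ms ahead of the cue. With fast responses included, I'll chart accuracy by cue-to-saccade interval for every animal and age. The imagers get the rising 75% crossing, with dip size and plateau-only lapses reported separately.

I expect maximal capture near 100 ms, earlier than the 160–250 ms errors common in unhurried humans. The evidence is mixed, so I'll inspect our own curves before correlating anything.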